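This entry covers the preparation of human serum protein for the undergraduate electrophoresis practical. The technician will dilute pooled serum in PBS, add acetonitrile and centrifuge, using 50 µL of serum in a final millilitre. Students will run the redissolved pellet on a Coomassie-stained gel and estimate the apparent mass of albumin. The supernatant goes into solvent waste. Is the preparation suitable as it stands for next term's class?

Yes, it is. The diluent matters when small, scarce serum proteins have to remain in the supernatant. At twentyfold dilution, water with 60–65% acetonitrile mostly keeps them there, and PBS does not. This class uses only the abundant protein in the pellet, which precipitates well from PBS.

1. Mix 50 µL serum with 350 µL PBS. The usual buffer is suitable because no scarce target needs to stay dissolved.
2. Add 600 µL acetonitrile. Abundant proteins come down mainly between 50% and 60%, so stopping short of 60% reduces the yield.
3. Leave the tubes for 1 hour at 20 °C, so that every batch has the same time to precipitate.
4. Spin at 12,000 × g for 10 minutes to collect the protein, then discard the liquid. Any scarce markers carried into the pellet are too faint to affect the albumin band.
5. Let residual solvent evaporate so that samples load cleanly. Dissolve the pellet in SDS sample buffer, dilute it to the usual gel loading and issue it to the class.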